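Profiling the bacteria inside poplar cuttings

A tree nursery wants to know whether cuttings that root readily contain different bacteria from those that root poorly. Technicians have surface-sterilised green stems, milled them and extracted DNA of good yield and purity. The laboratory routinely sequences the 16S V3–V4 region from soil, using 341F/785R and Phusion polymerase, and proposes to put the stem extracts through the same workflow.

Chloroplasts and mitochondria descend from bacteria, and their ribosomal genes amplify with these primers. In plant extracts they can consume most of a run. A single mismatch to chloroplast at the reverse primer's 3′ end hinders extension and can nearly abolish chloroplast reads without blocking oligonucleotides.

The mismatch must survive the reaction, however. Proofreading enzymes, including Phusion, Q5, KAPA HiFi, Pfu and Vent, remove mismatched ends and restore amplification. One phosphorothioate bond prevents this editing by the first three. The evidence comes from other primers and templates, and laboratories do not all agree, so each combination needs testing.

1. Align the primers with poplar chloroplast and mitochondrial small-subunit genes. Place the reverse primer's end at a conserved bacterial base that differs in chloroplast. If none exists, use another approach. Any organelle without a terminal mismatch will continue to amplify.
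2. From the outset, have the primer made with a phosphorothioate bond between its last two bases, or replace Phusion with non-proofreading Taq.
3. Assess coverage in a reference database, permitting no mismatch in the final five positions. Likely losses include nearly all Cyanobacteria and some Chloroflexi, Planctomycetes and Synergistetes. Proceed only if these are acceptable.
4. Run one PCR with adapter-bearing primers. Begin with 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute, adapting these NEBNext conditions to the enzyme. Gel-purify the product.
5. Sequence several representative extracts with standard and modified primers. Count bacterial, chloroplast and mitochondrial reads, verifying organelles against poplar references. If chloroplast persists, revisit the mismatch, protection and enzyme.
6. Calculate samples per run as N = R × f / (D × s), where R is usable pairs, f the lowest pilot bacterial fraction, D the target bacterial depth and s a pooling margin, such as 1.5.

For grapevine galls with confirmed suppression, 30–90% bacterial reads is a provisional expectation, with the remainder largely mitochondrial. Healthy stems may yield much less and may need a mitochondrial blocker.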